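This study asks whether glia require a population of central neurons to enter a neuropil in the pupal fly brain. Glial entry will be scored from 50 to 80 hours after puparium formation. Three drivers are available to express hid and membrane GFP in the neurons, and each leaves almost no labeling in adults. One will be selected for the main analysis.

Ablation has been verified only after glial entry is over. Hid-driven removal can take days, provisionally leaving half the membrane signal two days after onset, so these drivers may differ greatly when it matters.

We will image each at 50, 65 and 80 hours. Per brain, R will be mean GFP divided by mean neuropil counterstain at a matched location and depth. Loss will be 1 − mean R(ablated) / mean R(age-matched controls). We will select the driver with the greatest loss across that interval that preserves neuropil structure.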